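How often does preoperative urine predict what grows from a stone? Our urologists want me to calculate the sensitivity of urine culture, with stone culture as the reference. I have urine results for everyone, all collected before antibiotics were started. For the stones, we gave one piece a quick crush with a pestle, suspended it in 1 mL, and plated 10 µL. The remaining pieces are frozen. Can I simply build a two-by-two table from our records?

Repair the reference result first. With your volumes, a single colony stands for 100 colony-forming units (CFU) per mL, and stones from treated patients can sit close to that limit. A quick crush probably leaves cells inside the chips, so some colonized stones will be in your negative column. Your sensitivity would then mainly describe heavily colonized stones, which may agree with urine more often.

Reculture the stored pieces by bead beating, whatever their first result.

1. Weigh each piece into a reinforced tube with metal beads and 1 mL of sterile buffer, such as 30% glycerol in phosphate-buffered saline. Include tubes without stone as blanks.
2. Run one 15-second cycle at roughly 8,000 rpm. Machines vary, so first use spare material to find the shortest run that makes a slurry. Such a short cycle seems to free more organisms than it destroys.
3. Spread 10 µL on blood agar and another 10 µL on MacConkey agar.
4. Keep the plates at 37°C in 5% carbon dioxide for 48–72 hours.
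5. Identify all growth, even a lone colony, and multiply each count by 100 to obtain CFU/mL.
6. Check new positives against the blanks and the urine species. A urine match supports real recovery, whereas an unmatched environmental organism suggests contamination. Do not require a match, because that would inflate the very sensitivity you are estimating.

Now divide the number of patients positive in both urine and stone by the number with positive stones. Report species agreement separately.

Quick grinding may overlook around one positive stone in four, but that figure rests on little evidence. You can check it by grinding and beating equal masses from the same frozen stones. Also state that these plates miss anaerobes and some fastidious organisms, and that nobody yet knows whether the additional detections predict infection after surgery.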